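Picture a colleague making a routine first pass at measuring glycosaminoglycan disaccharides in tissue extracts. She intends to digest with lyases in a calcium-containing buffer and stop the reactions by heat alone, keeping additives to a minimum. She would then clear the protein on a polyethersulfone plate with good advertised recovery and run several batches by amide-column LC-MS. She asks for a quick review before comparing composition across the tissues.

Amide-column separations of calcium-containing digests decay relatively quickly without EDTA and stay intact with it, according to bench experience rather than controlled testing. Her heat-only stop omits that protection. Her plate is also a poor choice, since polyethersulfone, like polypropylene, leaches PEG-like polymers into water/acetonitrile, and these can dampen ionization. She should add EDTA to 2.5 mM once digestion is over, heat at 95 °C for 10 minutes, spin, and put the supernatant through a 30 kDa cellulose plate instead.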